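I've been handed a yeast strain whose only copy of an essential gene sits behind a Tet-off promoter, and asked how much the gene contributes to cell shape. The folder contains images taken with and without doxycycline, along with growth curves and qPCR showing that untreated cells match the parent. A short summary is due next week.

My first thought is to compare the two image sets, but that makes the untreated cells my definition of normal. They have lost the gene's own regulation, so they could already be partial mutants. Ordinary growth and mRNA levels don't tell me that their shape is ordinary. If it isn't, doxycycline reveals only the remaining damage, and I'll understate the gene's role.

What I need most is the parent under the same microscope. I'll also make an add-back by integrating the gene, with about 1 kb of each native flank, into the Tet-off strain. Then I'll image independent cultures of all three together, with and without a dose that lowers the transcript but mostly spares growth.

With W for the parent, U for untreated and R for repressed, I'll report U/W, R/U and their product R/W, correcting R for any drug effect on the parent. If U departs from W and the add-back repairs it, that gap belongs to the gene too. Next week's summary can say only what repression does to this particular strain.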